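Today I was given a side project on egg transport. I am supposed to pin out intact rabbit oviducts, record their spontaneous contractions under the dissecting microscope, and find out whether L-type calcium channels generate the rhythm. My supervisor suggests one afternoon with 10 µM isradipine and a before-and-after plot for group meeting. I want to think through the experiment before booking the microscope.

A slide saying "L-type dependent" after that afternoon could be mistaking a property of isradipine for a property of its whole class. At 10 µM, isradipine weakens or stops contractions of isolated mouse renal pelvis, while nicardipine barely affects them. At 1 µM, the first erases detectable calcium waves and the second mostly spares their frequency and propagation. The oviduct could well be different, but one drug won't tell me.

I'll therefore give isradipine, nicardipine, TTA-A2 and vehicle to different segments. TTA-A2 probes for a T-type contribution, and vehicle shows drift. After recording each segment's baseline, I'll climb from 1 nM to 10 µM by factors of ten, letting every dose act for ten minutes before filming for five. Frequency, spread and wall displacement will all be compared with that baseline.

Should both dihydropyridines suppress the rhythm below a micromolar, I can present that as evidence for L-type dependence. Should they conflict, my slide will list the response to each and leave the channel out. I'll book enough sessions for all four treatments.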